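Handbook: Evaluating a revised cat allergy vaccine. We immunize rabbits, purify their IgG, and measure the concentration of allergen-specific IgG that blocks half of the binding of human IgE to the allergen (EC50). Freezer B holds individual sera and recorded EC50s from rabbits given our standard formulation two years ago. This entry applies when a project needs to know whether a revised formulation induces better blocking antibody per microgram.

1. Randomize one batch of rabbits among revised, standard and negative-control groups, and immunize them together. Identically vaccinated cohorts can differ two- to threefold in potency per microgram, and re-assaying stored sera preserves that difference.
2. Calculate the geometric mean EC50 ratio and its confidence interval from these concurrent groups only.
3. Run the archive separately alongside. Departure from its recorded values suggests drift or storage damage. If it reproduces them but differs from the fresh standard group, suspect cohort or vaccine lot. Evidence for cohort shifts is limited, so record this check.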